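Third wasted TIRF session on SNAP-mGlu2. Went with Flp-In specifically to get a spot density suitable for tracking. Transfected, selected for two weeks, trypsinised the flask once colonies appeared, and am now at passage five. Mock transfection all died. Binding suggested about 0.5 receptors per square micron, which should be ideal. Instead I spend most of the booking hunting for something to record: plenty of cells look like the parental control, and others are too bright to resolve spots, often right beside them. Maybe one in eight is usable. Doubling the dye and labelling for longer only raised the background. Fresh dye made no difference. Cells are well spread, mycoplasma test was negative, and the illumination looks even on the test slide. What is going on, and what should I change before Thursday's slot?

You most likely have a mixed population. Trypsinising the flask pooled all the colonies, and binding reports only their average. Selection guarantees only antibiotic resistance, so with some receptors even a Flp-In pool ranges from undetectable to very high expression. Promoter silencing or extra random integrations may contribute, but the cause is uncertain. Your dye tests, and the dark and bright neighbours, argue against labelling or optics.

The best chance of a lasting fix is a clone, which takes four to six weeks, so for Thursday I'd make the bright cells usable.

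1. Run labelled pool and parental cells through a flow cytometer beforehand. A broad or split distribution supports the diagnosis, although your ideal cells may overlap with background.

2. Return to your original labelling time and test a third, a tenth and a thirtieth of the original dye concentration. Pick whichever brings the bright cells to about 0.5 spots per square micron. This works for diffusion tracking, but those cells still have high receptor density, and partial labelling undermines dimer counting.

3. If you need stoichiometry, keep saturating labelling and use the one in eight. Spend the first fifteen minutes tile scanning at low laser power, save the good positions, then record from that list. Keep exposures brief to avoid bleaching.

4. Start cloning now, by single-cell sorting from the dim positive population or limiting dilution at 0.5 cells per well in two or three 96-well plates. Conditioned medium helps survival. Screen 12 to 24 clones by TIRF with full labelling, choosing for uniform density, then freeze the best three early and maintain them in hygromycin.

If your host is T-REx, also try uninduced cells before Thursday, because leak alone can give tracking densities and partial induction is often patchy. If every clone is too bright or turns patchy again, remake the line with a weaker promoter, since even one copy of full-strength CMV commonly overshoots for single-molecule work.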